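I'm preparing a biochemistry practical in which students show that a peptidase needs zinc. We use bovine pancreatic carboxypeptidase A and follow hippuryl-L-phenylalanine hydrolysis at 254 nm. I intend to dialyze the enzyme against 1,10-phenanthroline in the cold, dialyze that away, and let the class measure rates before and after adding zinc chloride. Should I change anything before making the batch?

Go ahead with phenanthroline followed by zinc alone. The choice of chelator becomes a concern with enzymes such as the collagenase T peptidase domain, which binds calcium near its catalytic zinc. There, overnight phenanthroline can cause a loss that neither metal nor both will repair, while EDTA allows a few-fold rescue from residual activity with the two together. Even that behavior varies between labs.

Your enzyme is carboxypeptidase A. It needs no calcium for activity, and reversible zinc removal with phenanthroline is its standard, well-established preparation. You have no reason to switch chelators or add calcium conditions.

Dialyze against several changes of chelator in cold, buffered 1 M NaCl, then thoroughly against metal-free buffer, since leftover phenanthroline both inhibits the enzyme and absorbs in the ultraviolet. Use clean plasticware to keep stray zinc out. Carry a mock sample alongside, and give a portion of each a slight molar excess of zinc. Check one aliquot before class. You should see low activity that returns close to the supplemented mock.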